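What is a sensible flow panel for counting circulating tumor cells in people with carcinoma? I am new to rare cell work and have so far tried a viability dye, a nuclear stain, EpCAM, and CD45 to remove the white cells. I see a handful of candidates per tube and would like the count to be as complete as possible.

Removing everything with CD45 can undercount, since a variable share of tumor cells display it too, perhaps picked up from white cell vesicles. Build a lineage channel from CD3, CD14, CD16, CD19, CD20 and CD56, leaving CD45 on a different color. Count EpCAM-positive cells lacking lineage signal, and report their CD45-positive and CD45-negative portions. That rescues only some, because others bear CD3, CD14 or CD16. Therefore, save events positive for both lineage and EpCAM separately, and add those you verify by imaging, preferably backed by copy-number profiling. Check each group's background in healthy blood.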